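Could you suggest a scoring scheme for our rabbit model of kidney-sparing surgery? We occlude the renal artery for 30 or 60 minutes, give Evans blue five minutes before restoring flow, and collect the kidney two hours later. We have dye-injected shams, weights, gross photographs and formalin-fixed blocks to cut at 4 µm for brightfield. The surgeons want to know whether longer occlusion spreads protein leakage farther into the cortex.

Base the comparison on albumin immunohistochemistry. A kidney can be blue throughout while its thin sections show dye only in blood vessels, so grading tubular blue could make both occlusion times look harmless.

1. Choose an antibody validated for rabbit albumin and raised in another species. An anti-rabbit secondary would also detect your animals' own immunoglobulin.
2. Titrate on shams until only vessels and fine tubular droplets stain lightly. Block endogenous peroxidase, and test injured sections without primary and with chromogen alone, because hemoglobin can mimic signal.
3. Count tubules containing luminal or diffuse cytoplasmic albumin, omitting those fine droplets and all vessel contents. Compare percentages between occlusion times in outer cortex, corticomedullary boundary and medulla.
4. Check that the scores agree with gross blueness and kidney weight relative to body weight.
5. Trace returning blood by its blue red cells on an unstained serial section. Cortex with colorless capillaries may simply lack reflow.

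This advice rests on limited qualitative evidence in rats, so begin by comparing dye and antibody on consecutive sections from your bluest kidney.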